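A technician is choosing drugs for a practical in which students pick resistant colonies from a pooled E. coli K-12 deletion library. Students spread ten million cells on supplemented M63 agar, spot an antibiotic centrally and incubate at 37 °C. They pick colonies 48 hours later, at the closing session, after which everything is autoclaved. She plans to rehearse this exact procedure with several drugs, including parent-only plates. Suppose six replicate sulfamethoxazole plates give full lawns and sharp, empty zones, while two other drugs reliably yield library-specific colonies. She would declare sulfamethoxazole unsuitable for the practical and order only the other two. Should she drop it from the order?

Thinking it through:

The decision rests on whether an empty zone could misrepresent what students would see. One possibility is that resistant mutants were never plated. A K-12 deletion collection contains roughly four thousand strains, so ten million cells provide a few thousand of each if the pool is reasonably even. Even a zone covering a small part of the plate should contain many copies of most strains, and six replicates make bad luck unlikely. The library-specific colonies obtained with the other drugs also show that the pool and method can deliver.

The medium could interfere, since para-aminobenzoate or products of folate metabolism among the supplements can blunt sulfonamide action. That would tend to produce hazy or absent zones, however, and these are sharp. Full lawns likewise exclude a general failure to grow. A steep drug gradient might leave mildly resistant mutants hidden at the lawn's edge, but students would be equally unable to pick them.

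The most plausible way for real resistance to go unseen is slow growth. Sulfamethoxazole is bacteriostatic, and partly resistant deletion strains on minimal agar might form visible colonies only after several more days. That would matter if she were claiming that no deletion confers resistance. Her claim is only that the drug is unsuitable for a class that picks at 48 hours and then autoclaves everything. Colonies that would appear on the fourth day are of no use to that class, and the rehearsal reproduces its medium, inoculum, temperature and deadline.

She should therefore drop sulfamethoxazole and order the other two. The supposed result would give high confidence that it is a poor choice for this practical, and no further testing is needed.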